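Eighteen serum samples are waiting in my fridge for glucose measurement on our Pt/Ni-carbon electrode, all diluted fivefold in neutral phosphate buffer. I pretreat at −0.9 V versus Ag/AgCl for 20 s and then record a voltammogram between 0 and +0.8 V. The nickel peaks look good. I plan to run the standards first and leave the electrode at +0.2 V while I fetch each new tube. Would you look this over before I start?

Your later sera would come out falsely low. Waiting at +0.2 V, or even 0 V, aggravates signal loss, plausibly by keeping gluconate attached to the oxidized nickel that senses glucose. Pretreating at −0.9 V does not prevent this.

Instead, follow every voltammogram, standards included, with −0.2 V for 60 s in the same still solution. Then change samples and pretreat as before. These values are provisional, so first repeat your highest standard on spare electrodes with neighboring potentials and with no hold, and pick whichever keeps the raw peaks steadiest.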